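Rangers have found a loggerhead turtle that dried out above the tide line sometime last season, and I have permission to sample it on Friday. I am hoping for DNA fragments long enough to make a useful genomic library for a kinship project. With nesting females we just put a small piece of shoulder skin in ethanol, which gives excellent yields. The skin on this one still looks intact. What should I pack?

Pack bags and a cooler so you can collect deep pectoral muscle and freeze it, ethanol-free, at −20 °C. Cut enough for repeated extractions, as each may give little. In a mummified animal, protected muscle can retain longer DNA than weather-beaten skin, and an excellent yield is no evidence of long fragments. I am extrapolating from dolphins, where findings are sparse and laboratories do not all agree. Take your usual skin sample too, run both extracts in neighbouring gel lanes, and let fragment length guide your choice.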